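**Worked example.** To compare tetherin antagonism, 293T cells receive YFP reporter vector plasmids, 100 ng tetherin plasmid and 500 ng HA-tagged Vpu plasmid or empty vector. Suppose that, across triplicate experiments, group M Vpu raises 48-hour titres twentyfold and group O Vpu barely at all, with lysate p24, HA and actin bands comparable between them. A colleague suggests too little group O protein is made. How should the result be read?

If calling this group O Vpu a poor antagonist turned out to be wrong, the first place to look would be your colleague's, since equal plasmid doses needn't give equal protein. But you measured the protein. Both variants carry the same epitope, and their HA bands are comparable with matched actin. Blots can conceal perhaps a twofold difference, whereas going from twentyfold rescue to almost none would probably require a much larger shortfall. Only badly saturated bands would hide that, and a shorter exposure would reveal it. Comparable lysate p24 also argues against poorer transfection or Gag production.

What those controls cannot see is whether the protein is in a working state and in the right compartment. The tag might selectively impair group O Vpu, or the protein might remain in the endoplasmic reticulum and seldom meet tetherin. A tag artefact would have to abolish nearly all activity in one variant while leaving the other highly active. That is possible, but nothing here points to it, and weak activity against human tetherin is the established pattern for most group O Vpus, whose viruses generally use Nef for this job. Localisation dictated by the protein's own sequence would be an explanation for its poor antagonism.

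The controls also don't show whether group M Vpu raises titre independently of tetherin. However, 293T cells have little endogenous tetherin, and Vpu ordinarily has little effect on their virus output without it. A twentyfold independent boost with unchanged lysate p24 is implausible, and a no-tetherin comparison would confirm that.

I would read the result as a real functional difference: at comparable expression, this group M Vpu counteracts the supplied tetherin efficiently and this group O Vpu does so weakly or not at all. Your HA blot already answers the suggestion that too little is made.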